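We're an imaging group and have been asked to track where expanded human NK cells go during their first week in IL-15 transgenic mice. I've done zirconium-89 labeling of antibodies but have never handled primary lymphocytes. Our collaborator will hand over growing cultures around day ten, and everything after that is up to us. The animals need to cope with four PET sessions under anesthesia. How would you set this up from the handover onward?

I'd label with zirconium-89 oxine, which loads cells directly, and scan at about 2 hours and on days 1, 3 and 7. Rehearse once with spare cells, since keeping them healthy is the hard part.

At handover, get your collaborator's medium, IL-2 and purity data. Keep cells at 0.5 to 1.5 million/mL, feed every two days (typically with 100 IU/mL IL-2), and use them around day 14. Clusters are normal. Pipette gently and spin at 300 g.

For the final two to four days, wash the cells and switch to complete medium without cytokines. Highly activated cells can cause weight loss within 48 hours, overlapping your early scans. Resting may not prevent this with every donor and could alter trafficking, so check weight and distribution in a few mice first.

Label in protein-free PBS for 15 to 30 minutes at room temperature, then wash twice in complete medium and once in PBS. Aim for roughly 10 to 20 kBq retained per million cells, because lymphocytes are radiosensitive. Confirm over 85% viability, strain, and slowly inject 5 to 10 million in 200 µL by tail vein. Culture labeled and unlabeled aliquots to compare survival and killing, and measure label retention.

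Skip irradiating the mice, as IL-15 should support a week's persistence. Four isoflurane sessions are well tolerated with warming, eye lubricant and daily weighing. Activity will be low, so test 20 to 30 minute acquisitions on a phantom.

Expect lungs first, then liver and spleen. Signal doesn't prove live cells, and released zirconium goes to bone, so include a cell-free tracer control and confirm human CD45/CD56 cells in tissues by flow at the end.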